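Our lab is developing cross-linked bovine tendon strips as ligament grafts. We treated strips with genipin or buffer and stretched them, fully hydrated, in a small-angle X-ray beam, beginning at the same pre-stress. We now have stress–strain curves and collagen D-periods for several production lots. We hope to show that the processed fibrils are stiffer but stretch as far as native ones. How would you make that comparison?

First find out whether processing changed the period at pre-stress, D₀. In rat-tail tendon, heavy methylglyoxal cross-linking can shorten it by 1–2 nm, approaching a native fibril's entire extension to yield. Those figures may not carry over to genipin or bovine tissue, so judge your own shift against your buffer strips' extension. If it is trivial, use (D − D₀)/D₀. If it is substantial, equal percentages could conceal graft fibrils that both start and yield at shorter periods.

In that case, work from plots of stress against absolute D. Define tissue yield by a 0.2% offset and compare D there, resolving any split peak with two Gaussians. Partition the result as Δextension = ΔD_yield − ΔD₀, where Δ is genipin minus buffer. Include lot as a factor, give each term a confidence interval, and let percentage strain play a supporting role.

For stiffness, divide tissue stress by your measured fibril area fraction, provided the matrix carries negligible load. Smooth this against D and compare the maximum slopes in MPa/nm.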